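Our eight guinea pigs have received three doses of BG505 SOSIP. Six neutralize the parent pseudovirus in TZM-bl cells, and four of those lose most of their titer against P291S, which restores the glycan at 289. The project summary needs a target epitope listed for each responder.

The only mapping evidence here is P291S, which blocks C3/V4 antibodies as well as 241/289 hole antibodies.

1. Run S241N, P291S, T465N, a 357–360 mutant and individual 339 and 392 glycan deletions, because assignment requires a pattern.
2. Flag titers below half the parent's, provided that exceeds replicate noise.
3. Favor the hole when S241N escapes and C3/V4 mutants stay sensitive, but check footprints to exclude fusion-peptide antibodies.
4. Subdivide 357–360 losses, since two epitopes share these residues. Glycan 339/392 dependence with S241N tolerated supports C3/V4. T465N loss with both other knock-ins tolerated suggests C3/465, though T465N remains an unproven discriminator.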